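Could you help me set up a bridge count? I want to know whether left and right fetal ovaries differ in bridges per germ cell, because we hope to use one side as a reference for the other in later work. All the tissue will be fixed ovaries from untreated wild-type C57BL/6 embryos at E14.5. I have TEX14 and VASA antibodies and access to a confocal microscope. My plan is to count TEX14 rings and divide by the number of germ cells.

Your two antibodies are enough for this job.

TEX14 counts become misleading when a comparison includes E12.5 ovaries. At that age it labels only about half of the rings seen with RacGAP, so older tissue appears to have gained rings even though RacGAP counts do not rise. Every ovary you will use is wild type and E14.5, when TEX14 labels about 90% of those rings. Whatever the remainder are, they barely affect the count.

Here is how I would proceed.

1. Confirm each embryo's stage at dissection. Keep its ovaries separate, and record the embryo and side for each.
2. Fix both sides for the same time, and stain them for TEX14 and VASA in the same batch. This keeps handling differences from looking like differences between sides.
3. Image matching regions of each ovary with 0.5 µm z-steps and identical settings. Code the files so that the scorer cannot tell left from right.
4. Choose three optical sections 10 µm apart in each stack. Use the neighboring planes to confirm the shape of any doubtful ring.
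5. Count VASA-positive cells and the TEX14 rings lying between them. Write down one rule for partially labeled rings and follow it for every image.
6. Add up the rings across the three sections and divide by the summed germ-cell count. This gives one value per ovary.
7. Subtract the right value from the left for each embryo, and report the mean difference with its confidence interval. Treat the embryo as the replicate, and draw embryos from several litters.

Before you start, decide how large a difference would matter for your later experiments. Go ahead with TEX14 as your only bridge marker, and use the opposite ovary as a reference if the interval falls within that margin.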